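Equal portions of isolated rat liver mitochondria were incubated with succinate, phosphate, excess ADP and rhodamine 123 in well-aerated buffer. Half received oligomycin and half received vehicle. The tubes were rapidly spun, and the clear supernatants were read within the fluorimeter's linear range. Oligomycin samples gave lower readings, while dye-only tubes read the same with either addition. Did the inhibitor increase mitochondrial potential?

Detected light is generally F = F_mitochondria + F_surroundings. In quench-mode cell imaging, oligomycin can shrink the first term and mimic hyperpolarization, making a nuclear readout necessary. Here the mitochondria were spun out before measurement, so that term is zero.

F is therefore proportional to the dye left in solution. Conservation gives uptake = dye added − dye remaining, and equal amounts of mitochondria accumulate more of this cation as their potential grows. Subtract the buffer blank and compare with vehicle as usual. The lower readings indicate greater uptake and support hyperpolarization.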